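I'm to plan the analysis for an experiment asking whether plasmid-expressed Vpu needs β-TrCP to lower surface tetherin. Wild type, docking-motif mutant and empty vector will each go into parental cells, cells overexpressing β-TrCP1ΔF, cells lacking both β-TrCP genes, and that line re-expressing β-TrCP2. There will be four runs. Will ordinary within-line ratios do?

Two treatments here obstruct the same site, and such pairs can agree by excluding some unrelated partner. The mutant and ΔF alone would therefore show only motif dependence. Published results on Vpu are mixed, with activity sometimes surviving siRNA, so the answer must come from our cells.

But that ambiguity requires every test to obstruct the motif. Our gene-deleted line removes the receptor while leaving the motif free, and re-expression ties any loss to it. Nothing needs adding.

I'll divide by each line's empty-vector value and treat runs as replicates. If wild-type activity drops to the mutant's level without β-TrCP and returns with β-TrCP2, I'll report ligase dependence in these cells.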